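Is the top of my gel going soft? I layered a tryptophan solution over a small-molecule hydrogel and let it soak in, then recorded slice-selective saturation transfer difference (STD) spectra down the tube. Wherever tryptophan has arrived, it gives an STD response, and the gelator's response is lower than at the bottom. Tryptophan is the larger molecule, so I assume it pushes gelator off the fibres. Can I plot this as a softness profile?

**Best answer:** Not yet. You are treating a fibre like a protein with a limited supply of pockets. Fibres can grow by taking in a guest, even a larger one that keeps exchanging. Gelator STD may drop because more gelator is free or because tighter binding slows its release, so your top layer could be softer, firmer or unchanged.

Prepare gels soaked to match several depths, plus controls soaked in solvent alone at matched gelator concentration. Once intensities settle, integrate fully relaxed proton spectra against a coaxial standard. The solid fraction is 1 − visible concentration/total concentration. Then look for tryptophan by carbon-13 cross-polarisation magic angle spinning, which detects rigid material. Keep the samples wet, since drying precipitates solutes.

Broad tryptophan peaks alongside its STD support incorporation, and stiffening is plausible if more gelator is solid too. Weak STD without those peaks suggests surface contact, possibly with no mechanical effect. A rise in dissolved gelator is what would point to softening. Check matching gels on a rheometer before you label that axis.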